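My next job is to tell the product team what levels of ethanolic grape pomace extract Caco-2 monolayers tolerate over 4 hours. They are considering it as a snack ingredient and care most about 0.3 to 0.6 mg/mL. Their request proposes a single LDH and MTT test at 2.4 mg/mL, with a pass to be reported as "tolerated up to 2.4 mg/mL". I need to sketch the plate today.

I can't write "up to" from one point. An extract can pass at the top yet cause leakage lower down, with MTT still looking healthy, so I need to check this one.

I'll halve from 2.4 to about 0.04 mg/mL at constant ethanol and calculate 4-hour release as 100 × (treated − vehicle) / (lysis − vehicle). I'll check each dilution for precipitation and for suppression of LDH in lysate, using dye exclusion if it suppresses.

Reading upward, I'll stop at the first dose over 10% and report only the tested doses beneath it as tolerated.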